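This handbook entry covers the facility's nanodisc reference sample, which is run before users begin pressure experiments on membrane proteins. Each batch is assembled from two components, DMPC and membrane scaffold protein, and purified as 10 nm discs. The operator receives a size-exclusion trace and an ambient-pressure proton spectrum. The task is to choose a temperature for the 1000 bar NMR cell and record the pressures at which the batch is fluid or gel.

Use the ordinary protein-free phase behavior for this sample. A correction becomes necessary when a protein spans the bilayer, where it can hinder lipid ordering and delay gelation by some 600–650 bar. The reference contains only lipid and its surrounding scaffold, so that correction does not apply.

1. Estimate the midpoint from P ≈ s(T − Tm), taking s ≈ 60 bar/°C and Tm ≈ 25 °C. These approximate values are suitable for planning with empty DMPC discs between 25 and 35 °C.

2. Set the temperature to 33 °C. This predicts a midpoint near 480 bar, so the sample starts fluid and there is room to observe both sides of the transition. At 25 °C, it would already be partly gelled before pressurization.

3. Acquire a one-dimensional proton spectrum every 100 bar up to the cell limit. Hold each pressure for 15 minutes beforehand so that the temperature and lipid packing can settle.

4. Plot acyl-chain intensity against pressure and find the sigmoidal inflection. The signal drops because ordered chains move less and give broader lines. A featureless decline is insufficient evidence of gelation.

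5. Adjust the temperature if no inflection appears. Persistently strong signals call for cooling because the discs are staying fluid. Signals that are weak from the outset call for warming.

6. Repeat the series 2 °C warmer, since a true gelation midpoint should rise by roughly 120 bar. When first establishing the procedure, also run discs made with a low-melting unsaturated analog, which should show no inflection.

7. Log the batch as mostly fluid below the transition and mostly gel above it, together with the temperature and measured midpoint. State that these are empty discs so that later users know which kind of sample the values describe.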